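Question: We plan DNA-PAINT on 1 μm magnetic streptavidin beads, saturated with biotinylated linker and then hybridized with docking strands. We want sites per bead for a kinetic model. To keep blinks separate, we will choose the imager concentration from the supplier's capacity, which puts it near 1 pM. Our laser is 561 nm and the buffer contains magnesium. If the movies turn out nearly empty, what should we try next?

Best answer: Look at where that concentration comes from. You are setting a probe's dose from a maximum load, as though everything loadable were available to it. Whenever only a small share is usable, a dose chosen this way gives too little signal, and a workable sample looks dead.

Your maximum is about 3 × 10⁵ oligos per bead, but this kind of preparation can offer imagers only hundreds of sites, roughly a thousand times fewer. Crowding is a possible reason, still untested. Empty movies could therefore send you back to remake good beads, and extra linker, sonication or a fresh batch should not be expected to close the gap.

Raise the imager concentration and measure the site number directly. Aim for about one event per site: at an on-rate of 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes gives 0.9. Reduce it if spots overlap. Record the entire bead using HILO and an astigmatic lens, join localizations in consecutive frames into events, and confirm that beads with noncomplementary strands give far fewer. Then simulate event totals for a range of site numbers and invert that curve for each bead. Use the same on-rate in your kinetic model.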